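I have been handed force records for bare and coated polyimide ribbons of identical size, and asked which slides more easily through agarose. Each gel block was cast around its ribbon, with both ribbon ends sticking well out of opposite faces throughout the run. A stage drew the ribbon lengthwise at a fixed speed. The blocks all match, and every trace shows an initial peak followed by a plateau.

A rushed comparison of peaks would mix initial sticking with sliding, so I will use the plateaus. Do I need crack images too? I would if a tip were advancing through gel, where a blunt end's conical cracks can give slopes tens of times steeper than a straight cut and be mistaken for friction. That behavior varies between labs and needs checking locally. But both ends stay outside these blocks, so nothing is cutting. I will compare mean plateau forces as friction, as usual, and confirm that they repeat across blocks.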